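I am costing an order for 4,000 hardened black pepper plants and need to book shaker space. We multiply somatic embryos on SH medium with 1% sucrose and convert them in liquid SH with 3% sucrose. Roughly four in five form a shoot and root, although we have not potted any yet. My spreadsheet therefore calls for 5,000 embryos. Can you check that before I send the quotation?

Dividing the order by conversion assumes every plantlet survives, but sucrose-converted pepper has weak taproots, and you could lose about half. Keep sucrose for multiplication and convert in hormone-free liquid SH containing only 30 g/L glucose as its sugar. The stronger roots should allow direct potting with few deaths.

Greenhouse performance is uncertain, so before quoting, harden plants from at least three flasks of each sugar in your own nursery. Then budget for the better route using embryos needed = 4,000 ÷ (conversion fraction × survival fraction).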